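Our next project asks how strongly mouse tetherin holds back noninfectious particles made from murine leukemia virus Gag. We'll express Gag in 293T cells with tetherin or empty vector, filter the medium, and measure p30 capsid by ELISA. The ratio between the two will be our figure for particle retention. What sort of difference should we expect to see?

Your ELISA will read unfractionated medium, where free capsid counts alongside particles. For HIV-1 with and without Vpu in HeLa cells, medium gives about 5–8-fold and pellets can give about 20-fold, possibly through differences in pelletability, transfection or recovery. Results differ between labs, and those numbers don't predict Gag particles, so check your system. Assay input, pellet and remainder from each supernatant, confirm that the amounts balance, and compare total production using cell-associated p30. Label medium-only results as supernatant antigen, and give both ratios with recovery if they disagree.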